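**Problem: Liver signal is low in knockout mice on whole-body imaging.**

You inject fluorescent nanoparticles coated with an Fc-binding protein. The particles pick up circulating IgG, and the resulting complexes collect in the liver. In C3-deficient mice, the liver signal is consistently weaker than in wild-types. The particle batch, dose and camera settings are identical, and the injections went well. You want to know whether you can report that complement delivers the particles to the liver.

Most people first measure total serum IgG and, if the strains match, credit complement. That check cannot settle the matter. Each mouse finishes making the particles by coating them with its own antibodies, and lifelong loss of an immune gene can alter the subclass mixture without altering the total. Equal amounts of different subclasses can form very different complexes, so poor coating could explain the entire shortfall.

The remedy is to give both strains the same IgG before injecting the particles.

1. Assign each genotype to particles or vehicle, with or without added IgG. If you cannot fill all eight groups, keep the four supplemented ones.
2. Take a pre-bleed for total IgG and subclasses.
3. Give every supplemented mouse, including vehicle controls, polyclonal IgG from one batch. A starting point borrowed from cell depletion work is 1 mg of human IgG intraperitoneally about a day ahead. Confirm that it binds your particles and suits your assay. Do not substitute a monoclonal, which can cause fatal reactions on challenge.
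4. Image over a time course so that you can distinguish slower uptake from less uptake, and confirm serum IgG afterwards.
5. Within each genotype and IgG condition, subtract the mean vehicle signal from each particle-treated animal's signal. Check that IgG alone leaves the background unchanged.
6. Report the wild-type minus knockout difference, with a confidence interval, for each IgG condition.

If the difference disappears, C3 is not required for uptake when suitable IgG is available. If it survives, a direct role is more plausible. Check either result by depleting complement acutely in wild-types, whose antibodies developed normally.

Restored uptake does not prove that the knockout's antibodies were abnormal, which requires measuring them. Extra IgG might also hide a modest complement contribution, so repeat at a submaximal particle dose if that would matter.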